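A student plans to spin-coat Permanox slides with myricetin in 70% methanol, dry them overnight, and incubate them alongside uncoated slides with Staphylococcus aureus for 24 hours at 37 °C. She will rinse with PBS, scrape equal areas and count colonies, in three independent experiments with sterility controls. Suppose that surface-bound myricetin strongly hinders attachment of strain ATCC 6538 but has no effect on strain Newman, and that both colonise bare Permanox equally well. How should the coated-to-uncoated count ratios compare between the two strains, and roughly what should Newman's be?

Because only the coated slides meet methanol, it is fair to ask whether the solvent could lower attachment by itself. That would require a lasting change to the plastic or a residue that survives drying. Permanox is a solvent-resistant polyolefin that tolerates alcohol fixation, and a thin layer of aqueous methanol evaporates long before morning. A solvent effect large enough to mimic strong inhibition is therefore unlikely. A slide spun with solvent alone would document this, but I would not expect it to differ from bare plastic.

Spin-coating also works best with materials that form a continuous film and stay put, typically insoluble polymers. Myricetin is a small molecule, so it may deposit unevenly, and some will dissolve or oxidise during a day in medium. It is poorly water-soluble and, as a polyphenol, tends to adsorb to surfaces, which favours some retention. Loss or bare patches would weaken the effect on ATCC 6538, but would not reverse the comparison or give Newman a response. A slide presoaked in medium would show how durable the coating is.

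Could released myricetin suppress growth and lower both counts? A spun film carries roughly micrograms per square centimetre at most, giving perhaps a few micrograms per millilitre in ordinary culture volumes. Inhibiting staphylococcal growth generally takes tens to hundreds of micrograms per millilitre, so this is unlikely to matter.

Under your supposition, I would expect the coated-to-uncoated ratio to be clearly lower for ATCC 6538 than for Newman. Newman's should be about 1, within the scatter of scraping and plating, while that of ATCC 6538 should be well below 1. Its exact value will depend on coverage and on how much the cells that do attach multiply over 24 hours.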